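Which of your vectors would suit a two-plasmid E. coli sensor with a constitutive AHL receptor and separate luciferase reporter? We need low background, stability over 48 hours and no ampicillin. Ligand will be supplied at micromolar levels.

I don't supply vectors, but I'd put the receptor on a low-copy pSC101 backbone with spectinomycin resistance (50 µg/mL) and the reporter on p15A with kanamycin (50 µg/mL). These origins are compatible and stable, and both antibiotics should last 48 hours. The pZ and SEVA collections are good places to look.

Use a weak constitutive promoter for the receptor, since micromolar ligand needs little sensitivity and excess LuxR-type activator raises background. Compare a very weak receptor RBS such as B0033 with a stronger one, since at low copy it may also cost induced signal. Put a strong terminator upstream of the reporter promoter, and choose luxCDABE for continuous readings without added substrate. If background remains high even without the receptor, swap the backbones so the reporter has the lower copy number.

Buffer the medium near pH 6.5 to 7, because AHLs hydrolyze as cultures turn alkaline, and expect luminescence to fall in stationary phase.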